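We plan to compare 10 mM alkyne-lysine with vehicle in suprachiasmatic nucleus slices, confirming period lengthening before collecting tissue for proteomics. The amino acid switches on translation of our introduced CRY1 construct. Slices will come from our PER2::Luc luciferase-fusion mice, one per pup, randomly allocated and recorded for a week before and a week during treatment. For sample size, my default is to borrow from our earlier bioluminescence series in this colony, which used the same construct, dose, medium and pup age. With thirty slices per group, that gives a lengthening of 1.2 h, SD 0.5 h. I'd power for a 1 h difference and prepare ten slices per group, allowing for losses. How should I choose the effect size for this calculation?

Let's see whether the earlier series measures the same thing you're about to measure. Borrowing goes wrong when the reporter, genetic background or level of induction changes, since any of those could alter how far CRY1 moves the period. But yours was also bioluminescence, in this colony, with the same construct, dose, medium and pup age, so it's about as close a match as you could get.

Could 1.2 h be a lucky overestimate, though? With thirty slices per group and an SD of 0.5 h, the standard error of the difference is about 0.13 h, giving a 95% interval of roughly 0.94 to 1.46 h. An effect nine standard errors from zero owes very little to having cleared a significance threshold, and your 1 h already sits near the bottom of that interval.

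So then the arithmetic. A 1 h difference is two standard deviations, which needs about seven slices per group for 90% power at a two-sided 5% level. Preparing ten lets you lose three in each. The SD is an estimate too, but even at 0.6 h, eight surviving slices per group would give around 87% power, and seven would still give just over 80%. With one slice per pup and random allocation, those are independent units, and a week on either side gives enough cycles to resolve a shift that accumulates to about seven hours.

I do wonder whether 10 mM amino acid could affect the period by itself. That bears on mechanism, however, and any such contribution is already in the earlier estimate at the same dose. Likewise, this calculation says nothing about power for individual proteins, but its job is to confirm lengthening before you collect the tissue.

I'd keep your default, then. Power for 1 h with an SD of 0.5 h, and prepare ten slices per group.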